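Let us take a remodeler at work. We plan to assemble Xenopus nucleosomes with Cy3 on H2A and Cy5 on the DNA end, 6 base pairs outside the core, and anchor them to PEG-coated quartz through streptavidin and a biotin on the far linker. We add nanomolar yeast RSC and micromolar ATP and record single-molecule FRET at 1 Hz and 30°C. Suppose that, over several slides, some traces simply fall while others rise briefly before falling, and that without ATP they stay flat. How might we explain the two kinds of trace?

We can most simply explain the two kinds of trace as DNA translocation in opposite directions. The nucleosome is nearly twofold symmetric, so RSC can engage it in either orientation. When the labelled end is on the exit side, DNA is pushed out, Cy5 moves away from Cy3, and FRET falls. When it is on the entry side, the short overhang is first drawn towards the octamer, bringing the dyes closer. Continued movement carries Cy5 onward past its closest approach, so FRET rises and then falls. The flat traces without ATP tie both patterns to active remodeling.

Could anchoring hinder so large an enzyme enough to create these patterns? We hold the nucleosome by its far linker above a passivated surface, leaving it free to swivel, and both classes share that attachment. Some hindrance might alter rates or the proportion in each class, but it would not readily generate an ATP-dependent approach and retreat of the dyes. We therefore read the two shapes as exit-side and entry-side views of the same movement.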